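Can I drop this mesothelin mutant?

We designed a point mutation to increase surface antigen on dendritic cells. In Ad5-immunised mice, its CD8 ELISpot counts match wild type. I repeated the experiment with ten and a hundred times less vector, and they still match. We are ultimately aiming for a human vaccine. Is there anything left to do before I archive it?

Keep it for now. You have shown a tie for Ad5 in mice. Less vector means fewer transduced cells, but each may still produce enough antigen to hide the difference. The evidence for this is limited and the mechanism unconfirmed, so run two checks.

First, give both antigens as mRNA in lipid nanoparticles, starting at 1.5 µg intramuscularly for prime and boost. Adjust the dose until wild type is detectable but clearly below your Ad5 response. Begin with roughly ten mice per group, restimulate with wild-type peptides, and put a confidence interval on the mutant-to-wild-type ratio.

Second, since your mutation targets dendritic cells, transduce human monocyte-derived ones with each vector, paired within about six donors. Read surface antigen and viability at 48 hours, plus autologous T cell expansion if you can. Mouse cells can miss an effect that human cells show.

Archive the mutant if both checks exclude a gain you would care about. If it wins repeatedly in either and is no worse in your intended vector, confirm folding with conformation-specific antibodies and test tumour protection.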